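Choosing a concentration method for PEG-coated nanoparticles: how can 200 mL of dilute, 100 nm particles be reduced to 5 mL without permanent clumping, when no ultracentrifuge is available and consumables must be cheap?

I would put the suspension in dialysis tubing and draw the water out with high molecular weight PEG. This is cheap and never packs the particles into a pellet, where permanent clumping often starts.

1. Rinse about 45 cm of 3.5 kDa cutoff tubing, roughly 45 mm in flat width, or divide the sample between shorter bags. Fill it, double clip the ends and check for leaks.
2. Immerse it in about a litre of 20% w/v PEG 20,000 or 35,000, made in the same buffer as the sample so that the salt concentration stays roughly constant.
3. Stir gently, at 4 °C if the particles are perishable. Allow a day or two, replacing the bath if progress stalls.
4. As the bag shrinks, massage the liquid towards one end and move the clip down, which limits losses on the membrane.
5. Below 20 mL, check every half hour and stop at about 4 mL. Letting the bag run dry is the main way to ruin the batch.
6. Rinse the outside, collect the concentrate, and wash the inside with 1 mL of buffer to bring the total to 5 mL.

Try 10 to 20 mL first, comparing DLS size before and after at the same particle concentration. Little change in size or polydispersity means you can commit the rest. Any free polymer too large to cross the membrane will also concentrate fortyfold and can flocculate the particles, so wash out excess coating beforehand.

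If the cores are dense, an ordinary centrifuge is quicker. Start with 30 minutes at about 2,000 g for gold or 12,000 g for silica, and resuspend promptly. For liposomes or polymer particles that cannot tolerate traces of PEG from the bath, use 100 kDa centrifugal filters at 1,000 to 2,000 g, refilling the same units and mixing between short spins. If this becomes a routine job, a reusable tangential flow module is worth the cost.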